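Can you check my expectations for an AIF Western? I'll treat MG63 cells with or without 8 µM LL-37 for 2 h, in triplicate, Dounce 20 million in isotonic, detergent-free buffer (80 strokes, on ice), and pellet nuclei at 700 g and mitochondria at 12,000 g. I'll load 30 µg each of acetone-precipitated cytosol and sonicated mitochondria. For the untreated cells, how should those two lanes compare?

In healthy cells, mature AIF is anchored in the mitochondrial inner membrane, facing the intermembrane space. Substantial release normally requires both proteolytic cleavage of that anchor and permeabilisation of the outer membrane.

Eighty Dounce strokes is fairly vigorous, so I would consider whether homogenisation could put AIF into the cytosol. It may tear some outer membranes and let out soluble proteins such as cytochrome c, but in cold, isotonic, detergent-free buffer, AIF should stay tethered and pellet at 12,000 g. Small membrane fragments left in the supernatant would contribute only a trace. Loading equal protein also favours the mitochondrial lane, because mitochondria hold a small share of total cell protein, so 30 µg of that fraction represents several times more cells than 30 µg of cytosol. Acetone precipitation and sonication do not change which fraction the AIF is in.

For untreated cells, expect a strong band at about 62 kDa in the mitochondrial lane and a faint or undetectable band in the cytosolic lane.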